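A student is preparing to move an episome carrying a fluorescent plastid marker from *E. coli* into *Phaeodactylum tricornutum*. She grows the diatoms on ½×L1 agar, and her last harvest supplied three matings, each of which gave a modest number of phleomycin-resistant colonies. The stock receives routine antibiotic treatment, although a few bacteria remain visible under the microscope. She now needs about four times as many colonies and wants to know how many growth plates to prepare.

Simply quadrupling the plates would overestimate what she needs, because it treats the yield on mineral agar as fixed. Adding 5% LB to the growth plates roughly doubles the harvest and also doubles the exconjugants from an equal number of cells. Her present number of plates may therefore supply six matings, each twice as productive. A few resident bacteria are no reason to omit LB.

Autoclave 10 g agar in 450 mL water, cool to 50°C, and add 500 mL sterile L1 and 50 mL LB. Grow the diatoms on this for four days at 18°C under lights. Check for bacterial overgrowth, then resuspend at 5 × 10⁸ cells/mL.

For every three matings, grow 50 mL of donor to an OD600 of 0.8–1.0 and resuspend in 600 µL SOC. Mix 200 µL of each partner, spread on the same agar, and incubate for 90 minutes at 30°C in darkness. Allow two days of recovery under growth conditions before selection.

The evidence comes from one strain, so she should confirm the gain against plain-grown cells at equal density.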